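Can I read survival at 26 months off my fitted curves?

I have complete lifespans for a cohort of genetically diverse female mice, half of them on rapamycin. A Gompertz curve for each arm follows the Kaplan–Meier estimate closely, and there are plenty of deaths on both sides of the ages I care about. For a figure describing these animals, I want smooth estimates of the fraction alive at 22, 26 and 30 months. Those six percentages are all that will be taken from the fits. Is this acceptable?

Yes. For each arm, calculate S(t) = exp[−(A/b)(exp(bt) − 1)], where t is time since the start of follow-up, A is the fitted hazard at that start, and b is the slope. For intervals, resample cages within each arm, refit, and take the 2.5th and 97.5th percentiles of each prediction.

You may have seen warnings about Gompertz fits in exactly these animals. They apply when someone takes a smaller b to mean slower aging, or a smaller A to mean better survival at the same aging rate. Rapamycin's benefit can be shared between those two parameters quite differently in a cohort with other chow, housing and feeding times, so a label earned in one may fail in the next.

Your figure gives neither parameter a meaning and carries neither to other mice. You use them jointly to trace a curve that you have already checked against the data, at ages well covered by deaths. Any parameter pair that traced the curve equally closely would give nearly the same percentages. Keep your fits and plot the six values.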